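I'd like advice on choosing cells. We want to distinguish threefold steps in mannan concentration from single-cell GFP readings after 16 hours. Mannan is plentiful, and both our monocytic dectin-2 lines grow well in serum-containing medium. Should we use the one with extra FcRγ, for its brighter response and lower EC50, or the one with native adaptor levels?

Consider what else a more sensitive detector will pick up. If some of the stimulus is there from the outset, your zero is really a low dose, and additions appear to achieve less. Legume researchers face this when the trace of nitrate in their feed represses nodule genes before the nitrate treatment begins.

Your background dose would be the high-mannose glycans on cells or in serum. Extra FcRγ most likely lets dectin-2 respond visibly to them, giving a raised baseline that looks spontaneous. Separately, limited evidence indicates that it adds noise without spreading the mean responses further apart, so you could lose information despite the brightness.

Start with native adaptor levels, and confirm the choice by comparing channel capacity over ten doses, with around 100,000 cells per line. To check the boosted line's baseline, keep it in 25 mM mannose or galactose for 48 hours before a 16-hour mock stimulation. If only mannose lowers GFP, and dectin-1 responses hold up, report likely self-recognition.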